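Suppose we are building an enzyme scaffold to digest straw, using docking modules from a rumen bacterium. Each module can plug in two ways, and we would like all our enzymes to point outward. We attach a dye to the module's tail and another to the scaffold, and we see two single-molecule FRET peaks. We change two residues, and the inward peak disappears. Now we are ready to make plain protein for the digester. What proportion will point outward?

Answer "all of it," and you may have even the majority orientation wrong. That tail dye has different neighbors in each orientation and can destabilize just the inward one. Wild type tolerates this and keeps both peaks, but add a weak mutation and one vanishes. Without dye, inward binding may still dominate. So measure the mutant itself, labeled and unlabeled, by an independent readout, such as single-molecule pulling if the orientations differ mechanically. The difference exposes the dye's contribution, and the unlabeled fraction is your estimate for the digester.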